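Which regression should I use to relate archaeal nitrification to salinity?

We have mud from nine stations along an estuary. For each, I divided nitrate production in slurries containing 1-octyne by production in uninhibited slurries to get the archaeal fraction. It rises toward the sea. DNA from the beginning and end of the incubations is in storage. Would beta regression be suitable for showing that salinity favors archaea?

Validate those fractions before choosing a regression. Octyne can leave sediment ammonia-oxidizing bacteria substantially active, and differences in inhibition between stations could imitate a salinity effect. Run bacterial amoA qPCR on your stored DNA. An increase under octyne, alongside nitrate production, indicates that bacteria escaped. If so, count archaeal amoA too and fit a two-group growth model to each station's nitrate and gene data across treatments, estimating the surviving bacterial activity separately for every station. Then regress the modeled uninhibited archaeal shares. Your present ratios are only upper bounds.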